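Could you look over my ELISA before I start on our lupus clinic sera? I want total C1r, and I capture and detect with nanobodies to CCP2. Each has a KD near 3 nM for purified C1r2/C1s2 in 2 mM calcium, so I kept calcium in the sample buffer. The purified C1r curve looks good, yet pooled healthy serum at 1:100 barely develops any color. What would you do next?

Good standards with blank serum can arise when native C1r is enclosed in C1, whose calcium-dependent assembly probably conceals CCP2. Your affinity measurements lacked C1q, so they never tested this. Dissociate C1 deliberately, whatever equilibrium calculations predict about dilution. Dilute serum 1:100, then onward into range, in calcium-free PBS with 5 mM EDTA, 0.5% BSA and 0.05% Tween-20. Treat standards identically, and capture for two hours at 37 °C. The evidence is slim, so include both materials without EDTA too, and look for a rise specific to serum.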